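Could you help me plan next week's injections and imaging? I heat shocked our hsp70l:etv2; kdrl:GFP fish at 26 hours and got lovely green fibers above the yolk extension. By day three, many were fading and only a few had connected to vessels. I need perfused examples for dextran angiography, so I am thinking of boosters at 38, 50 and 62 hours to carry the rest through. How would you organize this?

All three boosters fall after fast muscle stops responding, at around 30 hours. They cannot recruit more fibers, and they prolong a factor that normally switches off after specification. I would expect them to remove nearly all your ectopic GFP, dim the intersomitic vessels and cause cardiac edema.

Keep the single shock for angiography and raise more embryos. Roughly a quarter of fibers may turn green, but only a few percent of all fibers will join working vessels. Fading can mean reversion or death, and survival and maturation depend on VEGF signaling.

The evidence against boosters is only qualitative, so check it on a spare clutch. Give one, two or four shocks from 26 hours, heat noncarriers alongside, and score ectopic cells, native vessels and edema at 72. Follow individual fading fibers, stain some embryos for apoptosis, and revisit others a day later. Confirm the origin of perfused cells with a muscle lineage label.

Human cell protocols can succeed with days of uninterrupted ETV2. That is worth testing in culture, with and without withdrawal, but it does not justify boosting your fish.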